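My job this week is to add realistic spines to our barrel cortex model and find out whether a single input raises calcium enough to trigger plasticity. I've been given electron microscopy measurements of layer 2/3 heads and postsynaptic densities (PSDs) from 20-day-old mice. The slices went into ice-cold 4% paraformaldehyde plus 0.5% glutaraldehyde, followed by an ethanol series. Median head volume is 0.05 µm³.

I could get a false threshold crossing here. Heads prepared this way can have little more than half their high-pressure-frozen volume, even with unchanged PSDs. I'll scale head diameter by 1.22 and volume by 1.81, making my median about 0.09 µm³. PSDs keep a factor of 1, since stretching them too would boost conductances by roughly half.

Not every lab sees this shrinkage. I'll split fresh tissue between fixation and freezing, calibrate each structure on its own, and see whether the threshold is crossed under both geometries.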